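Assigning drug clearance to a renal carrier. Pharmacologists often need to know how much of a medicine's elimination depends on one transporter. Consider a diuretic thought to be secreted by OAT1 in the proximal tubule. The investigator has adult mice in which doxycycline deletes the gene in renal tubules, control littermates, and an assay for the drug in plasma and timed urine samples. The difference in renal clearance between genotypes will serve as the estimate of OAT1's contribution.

The customary approach is to confirm transcript loss and measure clearance after a short washout, but secretion is performed by protein, which may still be present. Tubular cells are seldom replaced, and a stable carrier can retain more than half its cortical abundance two weeks into induction. Its activity would then be wrongly credited to other routes.

Plan clearance measurements for about week five. Supply both genotypes with 2 mg/mL doxycycline in 2% sucrose on days 0–10, adding a booster on days 28–30. Carriers differ in stability, so test this starting schedule with kidneys collected at two, four and five weeks.

Dissect cortex from medulla before blotting membrane fractions, as pooling can disguise slow cortical loss. Divide the normalized knockout signal by the control value and subtract from one. Look for about 0.9 in cortex, both in the pilot and in the mice that supply the clearance data.

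Even thorough depletion may show little at low substrate loads if other carriers have capacity to spare. Amino acid studies include a high-protein diet for this reason.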